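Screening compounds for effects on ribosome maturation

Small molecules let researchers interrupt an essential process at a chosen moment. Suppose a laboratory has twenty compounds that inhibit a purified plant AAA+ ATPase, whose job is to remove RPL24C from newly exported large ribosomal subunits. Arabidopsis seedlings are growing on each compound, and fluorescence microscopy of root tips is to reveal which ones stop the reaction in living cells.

Most people would first look for extra cytosolic RPL24C-YFP, and could thereby discard their best inhibitors. In Arabidopsis this fusion is already abundant in the cytosol, and genetically blocking release lowers its total signal there despite retention on particles. Use YFP-NOG1-1, a normally nucleolar factor thought to leave after RPL24C. Select compounds that raise its background-subtracted cytosolic intensity beyond the variation among solvent controls. Drugs may act differently from knockouts or disturb other steps, so confirm each hit by mass spectrometry, looking for enrichment of RPL24C, NOG1-1 and BUD20 in cytosolic 60S fractions.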